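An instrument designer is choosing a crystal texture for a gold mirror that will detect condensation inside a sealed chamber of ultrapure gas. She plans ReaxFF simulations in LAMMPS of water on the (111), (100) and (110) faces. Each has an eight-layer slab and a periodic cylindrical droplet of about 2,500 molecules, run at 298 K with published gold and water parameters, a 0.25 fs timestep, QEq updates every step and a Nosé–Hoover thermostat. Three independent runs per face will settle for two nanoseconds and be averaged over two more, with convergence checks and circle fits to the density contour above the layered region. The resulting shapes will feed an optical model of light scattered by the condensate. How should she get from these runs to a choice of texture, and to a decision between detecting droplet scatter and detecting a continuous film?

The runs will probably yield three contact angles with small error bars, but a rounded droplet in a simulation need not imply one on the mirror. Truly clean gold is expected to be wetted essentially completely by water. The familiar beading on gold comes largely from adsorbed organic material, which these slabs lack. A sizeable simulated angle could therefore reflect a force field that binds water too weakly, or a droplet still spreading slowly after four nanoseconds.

A flat result would need just as much scrutiny, because it is the answer she expects. Is anything free to change in the simulation that should stay nearly fixed in reality? Each phase should remain almost neutral, yet QEq constrains only their combined charge. Any large transfer would add artificial attraction. Its severity is a finding from simulation experiments and does not follow from the stated settings: it can be enough to cause complete spreading, although that has not been widely tested.

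She should log the slab's total charge over a 100 ps trial. Around ten elementary charges is tolerable for this droplet, whereas a hundred calls for rerunning with ACKS2 and parameters developed for it. With charging small and spreading finished, she can compare faces and calculate scatter. She should take the highest-angle face if its droplets are detectable, and otherwise detect a film on the easiest texture to make. A coupon cooled in the chamber will show whether contamination changes that choice.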